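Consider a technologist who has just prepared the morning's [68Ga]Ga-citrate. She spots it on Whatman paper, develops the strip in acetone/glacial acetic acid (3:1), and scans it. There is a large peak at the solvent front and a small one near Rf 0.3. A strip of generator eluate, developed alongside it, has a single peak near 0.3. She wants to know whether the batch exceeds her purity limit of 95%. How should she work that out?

The usual approach is to take the front peak's share of the counts, which fails if an impurity travels with the product. That can happen on paper in aqueous acetate buffer. There, free gallium may divide between Rf 0.2 and 0.95, and the faster portion gets counted as citrate. The remedy is to run the buffer on iTLC-SG, which puts free gallium near 0.1 and product near 0.9. Not every laboratory sees the splitting, so you should check your own system with eluate.

Now look at her solvent. She used acetone and acetic acid, in which paper holds free gallium near 0.3 while the product goes to the front. Her eluate strip confirms that no free gallium reaches the product region.

She can therefore go ahead as usual. She sets the boundary at the baseline between the peaks, corrects for background and decay, and calculates 100 × product counts / total strip counts. If that exceeds 95%, the batch meets her limit, and she continues with her remaining release tests.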